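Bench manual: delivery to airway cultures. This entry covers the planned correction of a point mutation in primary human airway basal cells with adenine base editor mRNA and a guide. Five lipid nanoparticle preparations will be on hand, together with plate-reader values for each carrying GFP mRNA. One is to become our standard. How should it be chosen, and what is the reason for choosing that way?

The plate-reader values come from a different cargo than the one you will use.

1. Retain dim preparations, because brightness can misorder Cas9 editing in human stem-cell-derived neurons. The cause is unsettled: particles may treat cargoes differently, or expression per cell may diverge from the share of survivors edited.
2. Compare all five with your base editor and guide, matching RNA dose and sequencing day, since it is unknown whether the reversal extends to this editor or these cells.
3. Record viability, and standardise on the best correction with tolerable cell loss.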